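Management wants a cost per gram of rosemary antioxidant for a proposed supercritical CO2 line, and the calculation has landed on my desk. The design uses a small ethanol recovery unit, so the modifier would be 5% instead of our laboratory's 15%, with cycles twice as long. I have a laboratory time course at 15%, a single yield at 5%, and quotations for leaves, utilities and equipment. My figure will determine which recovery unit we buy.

The usual costing fixes the extractable amount at the strong condition's plateau and lets the weak condition approach it more slowly. That builds eventual full recovery into the answer. If 5% ethanol levels off lower, I would overstate output and make the small unit look falsely cheap. Yet it might keep extracting and almost catch up. Published findings point both ways, so I must check our rosemary.

The essential purchase is therefore some instrument time. I will request timed fractions at both ethanol levels, lasting at least twice our normal cycle, with the detector calibrated across the dilute tail.

Next I will graph cumulative product per gram of leaf against F = flow × time / leaf mass, keeping absolute yields so that any gap stays visible. Each condition gets its own fit of Y = A × (1 − exp(−kF)), including its own plateau A, unless the curves actually meet. Re-extracting the 5% residue with 15% ethanol will show whether a low plateau left product behind.

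Relative output is the equal-time yield ratio multiplied by the gain along the 5% curve. Doubling contributes only around 10% more if that curve is already flat. Otherwise its late fractions must supply the number. I also need the production vessel's actual F, because a large bed receiving less solvent per gram may still be on the rising portion.

Before rejecting the small unit, I will explore ethanol, temperature and pressure together in a Box-Behnken design with replicated center points. The penalty for cutting ethanol can depend strongly on the other two, and higher pressure may reduce it.

Finally, I will cost settings that give a high plateau, ending each cycle as its curve flattens. Cost per gram is the full cycle cost divided by leaf mass times that condition's yield per gram of leaf, with those last two multiplied first. I will quote a range reflecting replicate scatter.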